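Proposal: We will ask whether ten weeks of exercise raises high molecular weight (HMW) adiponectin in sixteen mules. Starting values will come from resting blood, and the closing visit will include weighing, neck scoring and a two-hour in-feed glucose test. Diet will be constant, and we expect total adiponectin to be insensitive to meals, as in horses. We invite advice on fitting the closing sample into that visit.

Review: Your statement about meals covers all forms of the hormone added together, but your endpoint is a single form. Adding responses that differ can erase, or even reverse, the one that matters. Eye researchers meet this in newly tear-deficient rats, which can blink less under a touch and more on its withdrawal. The overall tally then suggests heightened sensitivity although the pressure response has fallen.

Total adiponectin is that kind of tally, and it cannot vouch for HMW. In horses and ponies, HMW goes up by roughly 20–50% two hours after the glucose meal, even as the total seems unmoved. The mechanism is unknown, and I can only suspect the same of mules. If it holds, a closing sample taken after the test could show a training benefit where there is none.

Please specify that HMW will be drawn just before the meal, with hay and concentrates withheld for three hours or more at both visits. Post-test values must not be set against your resting baseline. Assay HMW in the two-hour tubes only as a separate check, where each mule's change from that morning's pre-meal value should reveal whether they share the response.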